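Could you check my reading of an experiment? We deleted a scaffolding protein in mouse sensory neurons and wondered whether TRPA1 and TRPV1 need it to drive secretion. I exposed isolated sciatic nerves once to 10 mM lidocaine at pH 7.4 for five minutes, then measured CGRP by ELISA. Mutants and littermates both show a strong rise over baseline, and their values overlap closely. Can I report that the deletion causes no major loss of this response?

Lidocaine-evoked CGRP release from mouse sciatic nerve depends on both channels at 10 mM, where losing either removes over nine tenths of it. Matching groups become misleading at 30 mM, because wild-type release falls and channel-independent release, partly from internal calcium stores, fills the gap. You used 10 mM, so the ordinary reading holds. Subtract each nerve's preceding baseline, compare the groups with a Mann–Whitney test, and report the difference with its confidence interval. Strong release in your mutants argues against a major defect, although a small one remains possible.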